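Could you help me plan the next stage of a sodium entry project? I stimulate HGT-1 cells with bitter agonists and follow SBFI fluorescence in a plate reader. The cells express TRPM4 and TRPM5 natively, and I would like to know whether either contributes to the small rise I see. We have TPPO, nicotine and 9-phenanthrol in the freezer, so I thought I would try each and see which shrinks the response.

Make gene silencing your primary test, because all three compounds can mislead you. Expect 500 μM TPPO alone to rival 3 mM caffeine, and the mixture to give about twice the response, although silencing TRPM5 takes most of caffeine's effect away. Nicotine pulls the baseline down, while 9-phenanthrol interferes spectrally with SBFI and washes out poorly.

1. Silence each channel separately, beside mock and non-targeting controls. Check by qPCR, where losing about half the transcript can suffice.
2. Treat every group with vehicle and with agonist. The rise is only a few percent, so run six wells per condition in four or more independent experiments.
3. Read every five minutes, exciting at 340/380 nm and collecting at 500 nm.
4. At 30 minutes, calculate response = R(agonist)/R(vehicle) − 1, where R is the fluorescence ratio. Inhibition is 1 − response(knockdown)/response(control), and a reproducible reduction supports involvement.
5. Confirm that sodium-free buffer abolishes the rise and that histamine produces none.

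The TPPO evidence covers one high dose in this line. If you want a supporting drug experiment, first titrate it alone to seek a dose that leaves the baseline steady.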